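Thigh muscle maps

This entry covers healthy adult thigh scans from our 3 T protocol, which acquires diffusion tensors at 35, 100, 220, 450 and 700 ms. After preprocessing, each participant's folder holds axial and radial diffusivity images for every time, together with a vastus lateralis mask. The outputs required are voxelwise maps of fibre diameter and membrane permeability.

None of these images measures free diffusivity, D0. Substituting axial diffusivity probably overstates it, biasing diameter downward and permeability upward.

1. Fit mask-averaged radial diffusivity with an unconstrained random permeable barrier model, because averaging steadies D0.
2. Divide D0 by mean axial diffusivity above 50 ms. Expect roughly 0.9, although protocols may differ.
3. Fix D0 at the cohort ratio times each participant's axial mean, and bound τ around regional estimates, because free voxel fits are noisy.
4. Never approve maps on plausibility, which random parameters also achieve.
5. Leave permeability uninterpreted, since D0 and the τ bounds largely set it.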